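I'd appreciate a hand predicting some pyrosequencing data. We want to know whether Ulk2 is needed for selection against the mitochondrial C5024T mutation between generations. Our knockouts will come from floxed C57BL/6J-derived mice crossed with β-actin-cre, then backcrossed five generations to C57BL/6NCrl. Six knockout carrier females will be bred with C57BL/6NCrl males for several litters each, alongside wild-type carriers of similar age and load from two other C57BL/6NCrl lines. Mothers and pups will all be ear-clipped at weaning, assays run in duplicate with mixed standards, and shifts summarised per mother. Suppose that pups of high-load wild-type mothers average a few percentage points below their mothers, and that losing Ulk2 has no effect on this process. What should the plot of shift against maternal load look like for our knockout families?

I'll follow the mutant molecules from the mother onward. They pass through the germline bottleneck, which scatters pups widely around her load, and selection then trims the high end. The father contributes essentially no mitochondrial DNA. Ear tissue holds its load fairly steadily, and both generations are clipped at weaning, so age-related loss should not create a shift.

Could leftover C57BL/6J background change transmission? The Nnt deletion affects mitochondrial redox balance, so I can imagine a route. But five backcrosses leave only roughly 3% of the unlinked donor genome, and Nnt is on a different chromosome from Ulk2, so choosing the knockout does not retain it. To mislead, the deletion would probably need to be homozygous in several mothers and also alter selection by a few points. That combination is unlikely, and a genotyping PCR could exclude it.

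Next the DNA is extracted, amplified and sequenced. A single base change should not affect recovery, and the mixed standards reveal allele bias. However, the mother's reading appears on both axes, because shift is pup load minus maternal load. Any overestimate moves her family rightward and downward. With an error of roughly one or two points and maternal loads spanning perhaps fifteen to twenty, this adds only a slight negative slope, shared by both genotypes.

I therefore expect your six knockout families to fall along the same downward trend as the wild-type families. Mothers with moderate loads should sit near zero, or perhaps slightly above it at low loads, while those around 70% and higher should average a few points below zero. Individual pups will scatter on both sides, with few exceeding about 80%, and family means will wobble by roughly one or two points. If all six mothers have high loads, you will see a cluster below zero overlapping the controls, with little visible slope.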